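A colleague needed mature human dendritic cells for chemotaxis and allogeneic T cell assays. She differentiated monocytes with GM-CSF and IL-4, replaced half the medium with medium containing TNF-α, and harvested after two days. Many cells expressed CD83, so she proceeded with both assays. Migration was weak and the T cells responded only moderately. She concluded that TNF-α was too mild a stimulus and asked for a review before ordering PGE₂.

Feeding TNF-α into an existing culture is common practice, but it leaves behind IL-4, which works against TNF-α-driven maturation. A half change can turn 25 ng/mL into roughly 12 ng/mL, and just 1 ng/mL is enough to depress CCR7. Continued IL-4 also lowers CD86 and HLA-DR and weakens T cell stimulation, so it could explain both disappointments. Her stain would not have warned her, because IL-4 favors CD83-positive cells that lack CCR7 and CD25.

The most useful change is complete removal of the differentiation medium before TNF-α goes in, as suppression begins within hours. She should gather all the immature cells, including those in suspension, centrifuge them and pour off the spent medium. Two or three generous washes in cytokine-free RPMI should follow. The cells then go into fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α for 48 hours. Neither IL-4 nor IL-13 belongs in this medium, since both suppress CCR7.

To check the explanation, she should divide each donor's cells among maturation with IL-4, maturation without it, and an immature control. CD1a and DC-SIGN will show whether they remain dendritic cells. CCR7 and CD25 should join CD83 in the panel, and roughly half the cells may carry both after withdrawal.

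For chemotaxis, she should use 8 µm inserts, RPMI with 1% human albumin, and 500–1000 ng/mL CCL19 or CCL21. After five hours, she should subtract each preparation's own count toward plain medium, which IL-4 can inflate. The T cell assay should be repeated with the same responders across all three preparations.

This advice rests on in vitro work with serum from a single laboratory, and its benefit differs among donors. Whether withdrawal matches PGE₂, or helps alongside it, is untested. Even so, she cannot call TNF-α inadequate until she has tried it without IL-4.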